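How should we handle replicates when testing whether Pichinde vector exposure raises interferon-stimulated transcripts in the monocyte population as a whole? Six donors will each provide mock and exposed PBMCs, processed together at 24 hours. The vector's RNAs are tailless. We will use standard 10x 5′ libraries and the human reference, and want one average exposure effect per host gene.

Batch effects are a common fear, but processing each pair together protects your comparison. Your libraries may also hold molecules that the capture step wasn't intended for, which go unseen unless the reference lists them. Oligo-dT does recover Pichinde vector RNA, possibly through internal priming, and an extended reference typically reveals it in a third or so of monocytes.

That matters when cells must be classified by vector content. Your groups are defined by which culture received vector, and every monocyte counts either way, so those labels cannot change the comparison. Keep the human reference. Sum monocyte counts for each donor and condition, normalise as usual, and fit a paired model with six biological replicates.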